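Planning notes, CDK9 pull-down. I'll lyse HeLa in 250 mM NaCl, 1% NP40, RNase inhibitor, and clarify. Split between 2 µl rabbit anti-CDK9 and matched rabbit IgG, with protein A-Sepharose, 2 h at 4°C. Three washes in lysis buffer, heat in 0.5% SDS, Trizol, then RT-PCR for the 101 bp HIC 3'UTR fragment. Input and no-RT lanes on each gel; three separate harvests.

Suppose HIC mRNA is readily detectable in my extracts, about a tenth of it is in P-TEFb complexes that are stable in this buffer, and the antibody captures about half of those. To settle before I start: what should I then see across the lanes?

Let's start with the amounts. A tenth of the HIC mRNA is in P-TEFb complexes and we capture half, so about 5% of the RNA entering the anti-CDK9 tube should reach the beads, before handling losses. The complexes are stable in this buffer, and we wash in the same buffer. With a readily detectable transcript, a twentieth costs us only four to five extra PCR cycles.

Could RNA sticking to beads or antibody give the same band? Some will stick, but to rival our signal, several percent of the input would have to survive three washes in 250 mM salt and 1% NP40. From clarified lysate, we would roughly expect a small fraction of a percent. The IgG tube also has the same lysate, beads, antibody species and washes, so that background should appear there too. The comparison would fail to cancel if the anti-CDK9 preparation were much stickier, but nothing here suggests that, and it would only add to a real 5% recovery.

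We should also ask whether the PCR treats the lanes equally. At plateau, a trace in IgG can look deceptively strong, and the pull-down can look as bright as input. With an expected difference of roughly tenfold or more over background, ordinary cycle numbers short of plateau should preserve the contrast. Input also contains far more total RNA and may extract and reverse-transcribe differently, so we should treat the percentage as approximate.

We should therefore see a clear 101 bp band in input, a clear band in anti-CDK9, little or nothing in IgG, and empty no-RT lanes, across all three harvests. The anti-CDK9 band should be about a twentieth of an equivalent whole input, or about half as strong as a 10% input lane. That pattern would support association of HIC mRNA with CDK9 complexes, and the plan can go ahead as written.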